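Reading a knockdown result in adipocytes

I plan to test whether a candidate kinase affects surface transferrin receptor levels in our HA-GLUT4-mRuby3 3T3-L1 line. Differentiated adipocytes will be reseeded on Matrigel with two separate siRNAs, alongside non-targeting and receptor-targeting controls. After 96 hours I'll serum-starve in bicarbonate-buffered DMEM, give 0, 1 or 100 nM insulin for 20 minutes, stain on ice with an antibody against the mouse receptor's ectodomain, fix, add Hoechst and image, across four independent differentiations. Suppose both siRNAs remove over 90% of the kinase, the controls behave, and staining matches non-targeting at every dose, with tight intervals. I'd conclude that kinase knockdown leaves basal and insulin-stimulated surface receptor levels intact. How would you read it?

A flat result could mean that the kinase is dispensable or that the assay erased a difference, so I'll follow the adipocytes through the experiment. They have 96 hours after reseeding to attach and lose the protein. Residual kinase might suffice, and four days allows compensation. However, both siRNAs remove over 90%, and the claim concerns knockdown, so neither possibility undermines it.

Next the cells sit without serum, which lets growth factor signalling subside. Bicarbonate medium drifts alkaline in room air, and that could disturb trafficking. But it is the appropriate buffer in a CO2 incubator, and nothing here suggests a long wait on the bench. Twenty minutes of insulin is enough for the receptor to redistribute. Its response is usually smaller than that of GLUT4, so a ceiling or a weak signal could hide an effect. The submaximal dose and tight intervals guard against this, and I take well-behaved controls to include the expected rise with insulin.

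The move to staining matters most, because this receptor internalizes within minutes in a warm cell. On ice, endocytosis and recycling both nearly stop, preserving the surface pool. The membrane is still intact when the antibody arrives, so any permeabilization during fixation comes too late to give it access to the much larger internal pool. The antibody matches these mouse cells, and the receptor-targeting siRNA tests its specificity. The tagged GLUT4 shares some trafficking compartments with the receptor, but it is present in every group.

I would read the result as you do and go ahead as planned. I am fairly confident that this degree of knockdown leaves basal and insulin-stimulated surface transferrin receptor levels intact in this line, with little risk of a missed effect larger than your intervals allow.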